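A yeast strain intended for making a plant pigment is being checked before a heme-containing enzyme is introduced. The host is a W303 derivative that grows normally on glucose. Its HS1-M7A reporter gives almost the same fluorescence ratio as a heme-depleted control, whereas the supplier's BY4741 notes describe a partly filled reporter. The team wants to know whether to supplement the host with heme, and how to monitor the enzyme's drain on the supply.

**Likely cause.** This is probably a normal reading. BY4741 fills M7A to roughly 20-50% because its HAP1 allele is defective. With functional Hap1, healthy cells hold much less free heme, and M7A commonly reads only a few percent. It then cannot demonstrate deficiency or reveal further depletion.

**What to do.**

1. Confirm the host's HAP1 genotype.
2. Read high-affinity HS1 alongside M7A in untreated cells, using the production medium and growth phase.
3. Calibrate both in this host. Occupancy is (R − R_empty)/(R_full − R_empty), where R is eGFP/mKATE2, R_empty comes from heme-depleted cells, and R_full comes from permeabilized, hemin-saturated cells.
4. Expect HS1 near 70% in log phase on glucose, although this is a provisional guide. If it is substantially loaded, the low M7A reading is no reason to supplement.
5. Follow the enzyme's drain with HS1, provided its downward range clearly exceeds replicate noise. Keep M7A for large increases.

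**If HS1 is also nearly empty.** Recheck the calibration and investigate a real shortage. Assay total heme separately in either case, because it need not track free heme.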